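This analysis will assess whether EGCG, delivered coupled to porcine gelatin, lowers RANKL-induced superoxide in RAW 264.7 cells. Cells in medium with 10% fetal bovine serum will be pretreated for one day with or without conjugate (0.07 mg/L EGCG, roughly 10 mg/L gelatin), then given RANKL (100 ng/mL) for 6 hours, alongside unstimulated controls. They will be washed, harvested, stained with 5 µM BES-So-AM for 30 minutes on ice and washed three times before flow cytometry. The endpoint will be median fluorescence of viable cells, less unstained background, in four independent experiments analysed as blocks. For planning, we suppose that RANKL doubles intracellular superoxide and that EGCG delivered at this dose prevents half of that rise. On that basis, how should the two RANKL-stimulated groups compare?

BES-So-AM becomes fluorescent after intracellular esterases unmask it and it reacts with superoxide. It therefore reports production during staining, rather than superoxide accumulated over six hours.

Gelatin could conceivably scavenge superoxide or alter signalling itself. However, 10 mg/L is only about 0.3% of the serum protein present, gelatin is a poor scavenger, and free material is washed away before staining. Without active EGCG, the two stimulated groups should look essentially alike.

Staining on ice matters more, because it slows both probe activation and superoxide production, perhaps tenfold. This applies to every group, so it should weaken the signal without reversing the order. Subtracting unstained background does not remove superoxide-independent probe fluorescence, though. If that equalled the basal signal, a 25% difference would shrink to about 17%. The unstimulated controls provide the check: if RANKL alone barely exceeds them, staining should be repeated at 37°C before anything is concluded about EGCG.

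On the stated supposition, superoxide levels are 1 without stimulation, 2 with RANKL and 1.5 with RANKL plus conjugate. The conjugate group should therefore fluoresce about 25% less than RANKL alone, or somewhat less than 25% if probe background is appreciable, and lie about midway between RANKL alone and unstimulated cells.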